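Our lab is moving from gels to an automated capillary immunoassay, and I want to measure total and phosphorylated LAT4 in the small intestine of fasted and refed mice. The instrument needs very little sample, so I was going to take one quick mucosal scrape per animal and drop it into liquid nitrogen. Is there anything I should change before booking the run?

Change the harvest. Capillaries need intact LAT4 just as gels do, and scrapes can lose it, probably because ruptured cells meet gut proteases. Wash opened intestine three times in ice-cold, calcium- and magnesium-free PBS, then rotate it cold for 30 minutes with 2 mM EDTA. Shake the villi into fresh PBS, pellet them, and rinse before lysing. Include protease and phosphatase inhibitors throughout. Phosphorylation changes remain measurable despite the wait. The benefit has not been quantified, so confirm a full-length peak with a spare mouse first.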